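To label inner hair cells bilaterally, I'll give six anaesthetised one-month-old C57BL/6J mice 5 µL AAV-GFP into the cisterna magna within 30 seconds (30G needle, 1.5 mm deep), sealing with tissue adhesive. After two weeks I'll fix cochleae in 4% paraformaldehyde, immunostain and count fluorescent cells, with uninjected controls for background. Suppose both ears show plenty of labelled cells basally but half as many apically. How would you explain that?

I'm counting cells whose GFP staining exceeds background, so a low apical count could mean less transduction, fewer surviving cells or poorer detection. If there were no transduction, I'd expect both ends to resemble the uninjected controls. Autofluorescence therefore can't readily explain plentiful labelling above that background, though I'd confirm that the cells lie in the inner hair cell row, since other cochlear cells can take up AAV.

Could the injection have killed apical cells? Five microlitres is a noticeable addition to roughly 35–40 µL of cerebrospinal fluid, but the needle is outside the cochlea, and both pressure and vector would arrive at the base first. Injury would have to remove half the apical inner hair cells while sparing the more exposed, generally more vulnerable basal ones. That seems unlikely, and this strain's age-related loss also starts basally and mostly later.

Then I think about the route. Vector in cerebrospinal fluid reaches both ears through the cochlear aqueducts, which open into the basal scala tympani. Perilymph moves slowly, and vector is diluted and taken up on its way towards the apex. That predicts a similar gradient in both ears.

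I'd read this as successful bilateral delivery with a base-to-apex fall in vector exposure, leaving more apical cells untransduced or below detection. I'd add myosin VIIa and a nuclear stain and report the GFP-positive fraction of inner hair cells in each turn. I expect an intact apical row with about half the basal labelling frequency.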